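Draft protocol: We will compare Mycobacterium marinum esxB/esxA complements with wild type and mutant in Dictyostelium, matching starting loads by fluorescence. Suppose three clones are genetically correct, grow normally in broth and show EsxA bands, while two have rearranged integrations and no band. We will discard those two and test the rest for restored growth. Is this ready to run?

Comments: Unequal inocula are the obvious concern, but starting loads will be matched.

Dropping bandless clones resembles a less familiar error, that of judging function by abundance when a small amount may give a full response. An esxB/esxA complement can grow roughly like wild type without detectable EsxA, probably because traces suffice. That costs you a valid control when the blot is the only reason for rejecting it.

These two clones, however, have rearranged integrations. They might even rescue growth, but would be excluded on genotype anyway, so the selection stands.

1. Discard the two rearranged clones.
2. Follow the other three beside wild type and mutant for about 72 hours at 25°C.
3. Complete at least three independent experiments, normalizing each curve to its initial value.
4. Report rescue for all three clones.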